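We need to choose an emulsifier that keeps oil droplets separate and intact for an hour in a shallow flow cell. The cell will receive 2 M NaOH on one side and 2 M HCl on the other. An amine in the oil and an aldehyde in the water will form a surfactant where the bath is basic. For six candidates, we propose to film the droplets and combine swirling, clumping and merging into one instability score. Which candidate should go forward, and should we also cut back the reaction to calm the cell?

Start from what produces the footage. In one emulsifier-stabilised amine-aldehyde system about a millimetre deep, these opposed feeds generate a pair of vortices even with either precursor removed. Clustering needs both precursors and base, although another strong surfactant in the bath can cause it without a reaction. Swirling and clumping can thus have different causes, and a combined score could reject a good emulsifier or send you adjusting a reaction that does not create the swirl.

1. Separate the measurements. Record the flow pattern, mean speed over 120 s, fraction of droplets clustered, and fraction merged after an hour. Touching droplets may still be intact.

2. Remove the product in two ways. For each candidate, run the complete mixture, an amine-free version and an aldehyde-free version. Keep feeds, withdrawal, depth and droplet loading fixed, since changing them could change the background flow. Repeat the runs to establish normal variation.

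3. For each numerical measure M, calculate M(complete) − M(no amine) and M(complete) − M(no aldehyde). Each omission removes the product plus one ingredient. The product is the loss they share, so it earns credit only when both differences are clearly positive. A difference in just one implicates that precursor.

4. Read the circulation. If the pattern survives, do not assign it to the product, though a marked slowing in both omissions means the product adds speed. Buoyancy might drive the remaining flow, as might surface tension differences involving the emulsifier, but neither is established. Run the omissions for every candidate instead of sharing one blank.

5. Read the clustering. If both omissions abolish it, reducing product formation is worth testing. If it persists, investigate the candidate emulsifier itself.

Advance the candidate with the least merging and clustering in the complete mixture, and adjust the reaction only for faults that ease in both omissions.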